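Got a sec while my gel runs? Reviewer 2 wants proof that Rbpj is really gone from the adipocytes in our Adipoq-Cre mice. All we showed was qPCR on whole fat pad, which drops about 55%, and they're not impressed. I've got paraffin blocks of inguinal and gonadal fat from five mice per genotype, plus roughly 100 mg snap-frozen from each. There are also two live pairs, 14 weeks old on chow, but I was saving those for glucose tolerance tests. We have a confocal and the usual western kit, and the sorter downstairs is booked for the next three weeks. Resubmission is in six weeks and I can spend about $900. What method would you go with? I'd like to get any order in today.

I'd stain your paraffin sections for RBPJ and score adipocyte nuclei on the confocal. That gives you cell-specific evidence in both depots from five mice per genotype. Your 55% drop is compatible with complete deletion, since stromal and vascular cells retain Rbpj, and a western on the frozen fat would have the same dilution problem.

Today, order rabbit anti-RBPJ (Cell Signaling, clone D10A4), a goat or guinea pig anti-perilipin 1 validated for paraffin, and any missing donkey secondaries. The primaries should roughly fit your budget, but check prices and borrow secondaries if necessary. Don't substitute rat clone T6709, whose staining can follow Notch activation rather than total RBPJ and leave resting controls looking like knockouts. That may not hold in fat, so check in the pilot that whichever clone you get stains control adipocyte nuclei clearly.

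1. Cut 5 µm sections, putting both genotypes on each charged slide. Bake for an hour at 60°C, since fat lifts easily.
2. Dewax, retrieve in pH 6 citrate at 95°C for 20 minutes and block in 5% donkey serum.
3. Pilot RBPJ at 1:100, 1:400 and 1:1,000 overnight at 4°C on control fat, including a section without primary. Try pH 9 retrieval if it's weak.
4. Stain the full set by week three, with RBPJ in far red to limit autofluorescence, perilipin in red and DAPI.
5. Take short z-stacks and score about 100 adipocyte nuclei per depot per mouse, blinded. Count only nuclei that clearly belong to a perilipin-outlined cell, because capillary nuclei sit very close.
6. Plot the percentage positive per mouse, and show positive stromal nuclei beside negative adipocytes as your internal control.

Run the glucose tolerance tests in the next two weeks, which frees the live pairs as your fallback. If the staining is ambiguous, digest their fresh fat in 1 mg/ml collagenase with 2% BSA for 30 to 45 minutes at 37°C, then separate floating adipocytes from the stromal pellet. Wash out the BSA, clear the lipid from the lysates and blot both fractions with the same antibody at 1:1,000. Two mice per genotype makes this supporting evidence, and the frozen fat can't add numbers because freezing ruptures adipocytes.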